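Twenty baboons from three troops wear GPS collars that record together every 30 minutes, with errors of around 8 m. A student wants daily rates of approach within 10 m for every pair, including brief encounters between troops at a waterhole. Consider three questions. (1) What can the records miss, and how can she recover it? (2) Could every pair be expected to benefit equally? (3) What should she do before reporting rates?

(1) Fixes are noisy snapshots that miss encounters between them. Fitting each baboon a continuous-time movement model and predicting every minute can reveal rare meetings.

(2) No. Separate smoothing can shift troop-mates apart for entire windows, erasing more contacts than it adds, even when any close minute counts.

(3) She should count half hours containing a predicted contact and compare daily rates with raw ones, pair by pair, within and between troops. Wherever troop-mates lose contacts, she should report both rates.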